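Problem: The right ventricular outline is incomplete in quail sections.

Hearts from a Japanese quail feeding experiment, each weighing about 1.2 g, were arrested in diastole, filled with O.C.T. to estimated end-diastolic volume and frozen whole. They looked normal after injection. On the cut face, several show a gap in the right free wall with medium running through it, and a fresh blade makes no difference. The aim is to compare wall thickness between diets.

Reduce the fill in the remaining hearts to half a predicted stroke volume in each ventricle. Your present target is about three times that amount. The gaps most likely opened during freezing, when the water-rich medium expanded against a thin wall that could no longer yield. Dropping to one stroke volume is not a reliable cure, because that can also cause rupture.

1. Weigh the heart and calculate the dose in millilitres as 0.5 × 0.175 × M^1.05, using its mass in grams for M. A 1.2 g heart needs about 0.11 mL on each side.
2. Inject that dose and remove any surplus while the medium is still liquid. The chambers only need a clear outline, so do not top them up to look lifelike.
3. Try the dose on a few spare quail hearts with your own freezing method, because neither the ideal fraction nor the cause of tearing is settled. Section them and inspect for right wall splits and escaped medium. Go lower if tearing persists. Rule out leakage before giving collapsed chambers more.
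4. Adopt a single fraction for every diet.
5. Set each heart straight on its long axis before freezing, since slanted cuts inflate thickness.
6. Advance through the block transversely, 500 micrometres at a time, photographing it on the specimen holder with a calibrated scale.
7. Working toward the apex, find the last two consecutive sections containing the muscular right atrioventricular valve. In both, average ten well-spaced readings along each free wall.
8. Correct for heart size by dividing each thickness by 2 × √(A/π), with A as the total area of that section.

Exclude the specimens that have already torn. Avoid pooling intact hearts from the old fill with the new ones, because their walls were stretched differently. Report the values as standardized thicknesses, which may differ from those of a living heart at end-diastole.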